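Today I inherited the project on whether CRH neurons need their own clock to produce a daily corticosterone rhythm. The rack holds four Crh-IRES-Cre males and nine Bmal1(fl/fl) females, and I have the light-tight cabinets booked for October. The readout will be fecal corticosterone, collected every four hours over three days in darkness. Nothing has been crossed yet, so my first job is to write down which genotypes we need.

Ordinarily I would keep Cre heterozygous, but one copy can leave BMAL1 in paraventricular CRH neurons and corticosterone rhythmic, making the clock look dispensable. I will therefore breed to Crh(Cre/+); Bmal1(fl/fl), intercross, and use the Crh(Cre/Cre) quarter as knockouts, genotyping both Crh alleles. Separate Crh(Cre/Cre); Bmal1(+/+) controls will test for knock-in side effects, and I will drop homozygosity if they are abnormal. Support for this is limited and labs disagree, so before expanding I will co-stain CRH and BMAL1 in floxed mice with each Cre dose.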